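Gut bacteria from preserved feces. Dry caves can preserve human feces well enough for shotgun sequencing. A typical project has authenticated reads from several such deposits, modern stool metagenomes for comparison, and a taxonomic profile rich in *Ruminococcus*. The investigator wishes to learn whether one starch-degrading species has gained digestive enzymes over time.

The usual approach maps everything to one reference, which also attracts reads from unrecognized relatives. In ancient calculus, this makes the common *Candidatus* Tannerella abscondita, which lacks prtH and forsylisin, resemble its sister *T. forsythia* before a supposed rise in virulence.

The risk for gut genera is uncertain, so test it. Assemble and bin each sample de novo, cluster with genomes from the entire genus at 95% average nucleotide identity, and confirm the groups phylogenetically. Choose references afterward, and compare SNPs and enzyme genes only within a species.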